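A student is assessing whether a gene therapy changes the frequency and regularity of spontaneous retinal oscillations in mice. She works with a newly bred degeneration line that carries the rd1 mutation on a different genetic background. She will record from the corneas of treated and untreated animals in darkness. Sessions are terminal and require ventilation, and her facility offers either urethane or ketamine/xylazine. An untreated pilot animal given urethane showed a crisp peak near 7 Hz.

**Does the pilot establish this line's baseline?**

It does not. Urethane slows rd1 oscillations to about 7-8 Hz and narrows them to roughly 1 Hz, altering both her outcomes.

**What should she use?**

She should give both groups ketamine/xylazine (87.5 and 10 mg/kg intraperitoneally). Even with paralysis and ventilation, rd1 then peaks at 10-15 Hz, like isolated retina, and about 5 Hz wide.

**Will her line behave identically?**

That is uncertain, because evidence is thin even for standard rd1. She should compare untreated animals under each anaesthetic, without pooling them.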